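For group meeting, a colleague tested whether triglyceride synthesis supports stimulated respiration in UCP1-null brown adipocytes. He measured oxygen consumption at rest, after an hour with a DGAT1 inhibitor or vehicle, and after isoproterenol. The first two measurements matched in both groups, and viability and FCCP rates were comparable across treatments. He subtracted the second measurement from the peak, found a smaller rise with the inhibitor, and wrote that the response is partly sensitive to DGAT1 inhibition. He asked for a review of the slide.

The analysis stands. The thing to look for in this design is whether the inhibitor moves respiration before the agonist arrives. Thapsigargin, for example, can push the resting rate upward while the stimulated peak stays put, and subtracting that elevated rate creates apparent inhibition. Dependence then has to be judged from the untreated starting rate.

Here, respiration was measured on both sides of the inhibitor addition and did not change. Either reference gives the same answer, so there is nothing to recalculate.

He should finish in the ordinary way, dividing the mean rise with inhibitor by the mean rise with vehicle and subtracting that ratio from one. The slide should show this fraction, its uncertainty across independent cultures, and the time courses.

Comparable viability and FCCP rates argue against general damage as the reason for the weaker response. His wording is suitably cautious, and the finding is consistent with lipid cycling contributing to respiration in these cells. He can present the conclusion as written.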